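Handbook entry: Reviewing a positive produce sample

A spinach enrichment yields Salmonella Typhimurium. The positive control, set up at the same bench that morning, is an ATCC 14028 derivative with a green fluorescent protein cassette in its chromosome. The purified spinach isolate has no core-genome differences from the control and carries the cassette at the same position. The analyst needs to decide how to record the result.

1. Check what the match rests on. Core similarity alone leaves origin open, because ATCC 14028 descendants also circulate outside laboratories. This isolate carries the engineered cassette of the control handled beside it, which identifies a laboratory source.

2. Record cross-contamination or a mix-up and invalidate the test as usual, since it cannot describe the spinach.

3. Clean the bench and review control handling to prevent another transfer.

4. Test an untouched portion with fresh media, away from the control, because the spinach still needs a valid result.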